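Dear student,

A hasty reader takes a blank agar plate as proof that engineered bacteria cannot escape their need for a supplied cell-wall ingredient. Yet the same culture may yield escapees on agar containing sucrose and magnesium, which probably keep fragile cells from bursting. Ordinary agar asks them to be sturdy as well as independent.

Whenever detection takes two accomplishments, a blank cannot tell you which was missing. That brings me to your plan.

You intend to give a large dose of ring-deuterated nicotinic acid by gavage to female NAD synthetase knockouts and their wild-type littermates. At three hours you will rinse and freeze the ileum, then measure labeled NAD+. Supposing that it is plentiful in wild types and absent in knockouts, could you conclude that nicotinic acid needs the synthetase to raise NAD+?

Your precursor also has two things to accomplish: it must drive synthesis and leave its ring in the product. Doing only the first looks like doing neither. Unlabeled new NAD+ is your fragile escapee, and you would declare a block complete when there is a way around it.

Nicotinic acid can serve simply as a ribose carrier. BST1 can trade the labeled base of nicotinic acid riboside (NAR) for endogenous nicotinamide, giving nicotinamide riboside (NR), which reaches NAD+ without the synthetase. This probably explains why the knockout intestine gains unlabeled NAD+ after dosing.

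Please add vehicle groups for both genotypes, and test the absolute rise in unlabeled and total NAD+. Measure the ribosides in the same extracts. If the gain is unlabeled, and labeled NAR and unlabeled NR both increase, you have support for exchange. Without those changes, report a larger pool and leave the route open, since slower consumption could also explain it.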